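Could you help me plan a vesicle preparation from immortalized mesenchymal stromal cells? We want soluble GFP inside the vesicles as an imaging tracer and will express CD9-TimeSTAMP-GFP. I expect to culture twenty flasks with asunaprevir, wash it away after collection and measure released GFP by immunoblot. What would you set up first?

Hold off on twenty flasks. In Expi293F vesicles, CD63-TimeSTAMP-Cre made with asunaprevir stays tethered despite washing and warming, whereas drug-free production yields free Cre.

For your system, prepare small batches at 0 and 3 µM asunaprevir, plus an unanchored GFP control. Blot matched particle numbers before and after 24 hours at 37 °C, and verify luminal GFP by protease protection with and without detergent. Expand without the drug unless the treated batch gives more free GFP per particle, and include warming only if that band grows.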